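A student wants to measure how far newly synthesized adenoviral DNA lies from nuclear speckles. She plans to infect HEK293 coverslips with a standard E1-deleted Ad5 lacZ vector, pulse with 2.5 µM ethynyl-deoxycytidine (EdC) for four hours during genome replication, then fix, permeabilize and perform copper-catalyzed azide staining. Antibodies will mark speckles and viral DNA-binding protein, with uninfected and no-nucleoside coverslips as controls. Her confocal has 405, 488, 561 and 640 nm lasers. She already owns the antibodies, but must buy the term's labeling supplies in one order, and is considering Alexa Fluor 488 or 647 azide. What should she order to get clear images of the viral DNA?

An E1-deleted vector should replicate here because HEK293 cells supply E1, so there will be new viral DNA to label. Both dyes suit her lasers, and lacZ adds no competing fluorescence. Host replication could contribute signal, but the DNA-binding protein stain will identify viral compartments. Neither dye helps, though, unless the nucleoside gets into DNA.

EdC looks like a cytosine label, yet in human cells it is incorporated largely as EdU after deamination. Its success therefore depends on the host's nucleoside metabolism, with cytidine deaminase providing an important route. As I understand it, HEK293 cells express little of that enzyme. Phosphorylation followed by dCMP deaminase offers another route, but I would not count on it at 2.5 µM. Adenovirus brings no deaminase or nucleoside kinase of its own to fill the gap. A dose that labels viral genomes well in another line could thus leave these compartments bright with antibody and faint by click staining. Her controls would help reveal that failure only after the order was spent.

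EdU bypasses deamination and enters through host thymidine kinase, which these proliferating cells have. Its toxicity matters for long exposures or for recovering infectious progeny, but much less for four hours followed by fixation. I cannot be certain EdC would fail, but I am fairly confident EdU is the safer single purchase.

That leaves color. Alexa Fluor 488 gives somewhat finer resolution, while 647 usually has less cellular background, which helps with small foci, and leaves 488 and 561 for the antibodies.

She should order EdU in place of EdC, with Alexa Fluor 647 azide and the copper click reagents, choosing 488 only if her antibodies already occupy far red. On the first infection, I would compare 2.5 and 10 µM EdU and keep the lowest dose that clearly labels the viral compartments.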